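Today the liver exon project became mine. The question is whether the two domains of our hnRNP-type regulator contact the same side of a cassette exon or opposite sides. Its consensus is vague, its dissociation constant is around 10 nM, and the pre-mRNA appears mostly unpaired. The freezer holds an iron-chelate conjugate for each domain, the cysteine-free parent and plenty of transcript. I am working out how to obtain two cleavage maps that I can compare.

Tethered iron cuts near wherever its protein happens to bind, whether or not that site matters. With a vague consensus and bare RNA, I should expect stray cuts to blur both maps. Excluding extract would spare radicals but leave all those minor sites open. A small amount can clear the background while preserving the pattern, presumably through competition from its RNA-binding proteins.

So my main ingredient decision is 9% (v/v) splicing-competent nuclear extract. Our reticulocyte lysate will not do, because catalase would consume the peroxide. My other decision is dose. Saturation of purified RNA is no guarantee in extract, so each conjugate goes in at 0.9 and 1.2 µM against 0.1 µM transcript.

At the bench, I will take the RNA briefly to 95°C and snap cool it. Each 33 µL reaction gets 20 mM HEPES-KOH at pH 7.4, 100 mM KCl, 2.5 mM MgCl₂, RNA, extract, 1 mM ATP and 20 mM creatine phosphate, followed by protein. I do not know whether the energy components are essential, but I will keep them. Binding runs for 30–45 minutes at 30°C, with 5–10 minutes of chilling afterward. Fresh ascorbic acid at 5 mM and peroxide at 0.025% then start a 10-minute cleavage on ice. One volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol ends it, and I recover the RNA for primer extension.

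The mock-conjugated parent in the same extract supplies my denominator. After normalizing to steady background bands, I will mark ratios from 2 upward as strong and repeat anything between 1.2 and 2.

I cannot predict the gain, since the evidence is slim and qualitative. I will titrate in plain buffer too and retain the condition with the largest reproducible ratios. Before assigning sides, I want normal splicing regulation by both variants and loss of cuts when each binding surface is mutated. Even then, a contact need not be required for regulation.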